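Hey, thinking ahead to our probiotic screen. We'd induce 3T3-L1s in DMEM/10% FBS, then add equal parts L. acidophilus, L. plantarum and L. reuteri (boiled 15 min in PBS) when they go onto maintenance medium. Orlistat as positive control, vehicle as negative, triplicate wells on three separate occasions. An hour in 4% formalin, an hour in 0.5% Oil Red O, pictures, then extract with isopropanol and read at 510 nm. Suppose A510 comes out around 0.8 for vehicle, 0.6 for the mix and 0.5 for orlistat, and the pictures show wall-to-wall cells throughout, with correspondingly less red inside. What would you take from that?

I'd take it that the heat-killed mix reduces lipid accumulation in differentiating 3T3-L1 cells. The signal is about 25% below vehicle, compared with about 38% for orlistat, so the mix gives roughly two-thirds of your positive control's effect, provided that pattern holds across the three runs.

Extracted Oil Red O measures the total in the well, so I did wonder whether either treatment could simply be killing cells. Your pictures answer that well enough. For cell loss to explain those readings, you'd need to lose something like a quarter to over a third of the lipid-bearing cells. These cultures are confluent and largely growth-arrested by the maintenance stage, so losses on that scale should leave gaps or peeling patches after washing and staining. You'd instead have intact monolayers with visibly less red inside the cells, which is what reduced fat storage looks like.

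Because the bacteria are boiled, the activity doesn't require live organisms and comes from something in the preparation that survives heating. And because you add them after induction, the effect is on the later period of maturation and lipid filling.

For the analysis, average the triplicate wells within each run and compare treatments using the three runs as your independent replicates. I'd count the mix as a hit, and test the three species individually next to see which contributes most.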